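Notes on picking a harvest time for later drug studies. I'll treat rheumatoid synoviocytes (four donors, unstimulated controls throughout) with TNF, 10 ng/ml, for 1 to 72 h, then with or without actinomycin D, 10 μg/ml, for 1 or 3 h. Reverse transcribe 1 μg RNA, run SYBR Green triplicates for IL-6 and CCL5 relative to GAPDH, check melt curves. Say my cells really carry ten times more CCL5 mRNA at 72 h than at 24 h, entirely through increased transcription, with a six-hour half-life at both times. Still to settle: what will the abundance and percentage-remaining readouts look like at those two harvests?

I need to separate what the two readouts respond to. Abundance reflects both synthesis and decay, whereas percentage remaining divides out the starting amount and, once transcription stops, reflects only decay. Actinomycin D at 10 μg/ml should give an effective block at both times. A six-hour half-life then leaves 89% after one hour and 71% after three, however much message there was initially.

Could TNF shift GAPDH enough to mislead me? It can alter glycolytic gene expression, but both harvests have already had at least a day of stimulation. GAPDH would have to rise tenfold between 24 and 72 hours to erase the difference, and a modest drift is far more likely. With a fixed 1 μg RNA input, a shift that large would also show as more than three cycles in raw GAPDH Ct.

I also wonder about GAPDH decaying during the chase. Taking a rough half-life of 24 hours, it loses about 8% in three hours, lifting the apparent CCL5 remaining to about 92% at one hour and 77% at three. That small bias applies at both harvests. To create a convincing difference between them, this normally long-lived message would have to become quite unstable at just one, and I see no reason to expect that.

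So I expect normalised CCL5 abundance to be about tenfold higher at 72 hours than at 24, a ΔCt about 3.3 cycles lower. The percentage-remaining curves, each relative to its own level at drug addition, should essentially overlap at about 89% after one hour and 71% after three, or slightly higher. That loss is only half a cycle, so the chase will show a fairly stable transcript without fixing its half-life precisely. Harvesting at 72 hours gives more CCL5 signal with the same stability.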